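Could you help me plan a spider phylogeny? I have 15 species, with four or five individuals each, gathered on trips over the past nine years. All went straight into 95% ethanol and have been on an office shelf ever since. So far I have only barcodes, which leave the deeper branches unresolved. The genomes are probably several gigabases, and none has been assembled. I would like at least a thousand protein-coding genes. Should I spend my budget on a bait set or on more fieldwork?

Before paying for either, sequence RNA from the spiders you have. Years in strong ethanol at room temperature can leave enough for a few thousand shared single-copy genes, probably because dehydration slows breakdown. Even broken transcripts assemble if their pieces overlap. Baits confine you to chosen loci, fieldwork costs seasons, and shotgun sequencing would mostly buy noncoding DNA.

1. Set aside a voucher of each species. Pilot a few other individuals, including one from your earliest trip.
2. Dry each on filter paper and grind the entire body in a tube over liquid nitrogen.
3. Isolate total RNA using 900 µl of TRIzol, with 8 µl of glycogen as carrier. Scale up for big spiders.
4. Run a Bioanalyzer Pico chip and keep the extracts with the best overall size distributions. Integrity scores mislead because arthropod 28S rRNA often splits naturally.
5. Make amplified cDNA with a low-input kit, followed by Nextera XT libraries.
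6. Use a two-sided bead cleanup to retain 500–700 bp, and order 250 bp paired ends. Budget roughly one HiSeq 2500 rapid lane's worth of reads for all your species.
7. Assemble in Trinity or rnaSPAdes, collapse with CD-HIT at 90% identity, and call coding regions on the longest transcripts. Discard prey and microbial sequences.
8. Assign orthologs with HaMStR against curated arachnid OrthoDB groups, requiring an E-value below 1e-20, and cross-check with OMA. Keep alignments of 200 or more amino acids that are no more than 50% missing.

Hope for BUSCO recovery approaching 90%, but see how much of yours is complete and how much fragmented. Also check whether coverage piles up at 3′ ends, and reassemble subsets of reads to learn whether more sequencing would help.

I can't tell you how often extracts fail, so guard your spares. Save DNA methods or another trip for species that keep failing.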